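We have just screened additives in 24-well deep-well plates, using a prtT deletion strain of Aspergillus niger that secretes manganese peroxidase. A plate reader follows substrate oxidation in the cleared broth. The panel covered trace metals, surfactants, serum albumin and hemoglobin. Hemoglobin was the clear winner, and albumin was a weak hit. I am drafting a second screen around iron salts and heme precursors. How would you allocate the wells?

Such rankings can arise because hemoglobin supplies protein that boosts yield, an effect albumin mimics poorly. Deleting prtT does not remove that effect.

Give your first wells to autoclaved soy protein around 5 g/L and skim milk around 7.5 g/L. Include plain medium and protein-matched, filtered hemoglobin, and run everything with and without fresh hemin. Read blank-corrected activity on four successive days. If soy or milk equals hemoglobin and hemin adds nothing, optimize protein and postpone the precursors. Hemin has helped in some laboratories, so check those wells carefully.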